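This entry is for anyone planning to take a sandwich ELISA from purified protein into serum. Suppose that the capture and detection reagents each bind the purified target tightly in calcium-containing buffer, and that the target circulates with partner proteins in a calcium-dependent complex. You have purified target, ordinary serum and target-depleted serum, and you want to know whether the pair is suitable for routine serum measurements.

Test the pair in serum with and without EDTA before judging it. Two nanobodies against human C1r show why. Each binds purified C1r/C1s tightly, even in calcium, yet as a sandwich they detect serum C1r only when EDTA is added. Untreated serum makes that working pair look useless. Your reagents might behave differently, so let one plate decide.

1. Prepare your usual PBS-based diluent in two versions, one plain and one with 5 mM EDTA. Keep everything else the same so that any difference can be assigned to the additive.

2. Dilute serum in each version. Start at 1:100, which works for the C1r pair, unless your target's abundance calls for another dilution. This is the comparison that matters most, since binding to purified protein cannot establish performance in serum.

3. Treat target-depleted serum in the same two ways. A gain in signal is useful only if it depends on the target being present.

4. Dilute purified target in each version to a non-saturating level. This shows whether the pair still detects its target in EDTA, and staying below saturation keeps any loss visible.

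5. Run all six conditions in duplicate on one plate, with diluent blanks, so that variation between plates cannot pass for an effect.

6. Look for three things together in EDTA: a higher serum signal, depleted serum near blank, and continued detection of purified target. Each guards against a different misreading.

7. Before reporting concentrations in either diluent, check spike recovery and agreement between serum dilutions. An assay can detect a protein without measuring all of it.

8. If all three conditions in step 6 hold, write 5 mM EDTA into the protocol for samples, standards and controls. Otherwise, keep the plain diluent and troubleshoot any weak signal elsewhere in the assay.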